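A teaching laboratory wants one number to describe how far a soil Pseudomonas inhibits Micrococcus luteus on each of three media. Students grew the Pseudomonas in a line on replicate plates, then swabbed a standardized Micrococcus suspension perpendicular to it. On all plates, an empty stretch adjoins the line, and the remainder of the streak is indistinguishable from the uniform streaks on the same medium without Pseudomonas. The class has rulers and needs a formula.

Start with how an empty stretch forms. The producer releases inhibitory material that diffuses through the agar, so its concentration generally falls with distance. The swab deposits roughly equal numbers of indicator cells along that gradient, and they form visible growth wherever conditions permit.

Let x be the distance from the producer's edge. An empty stretch starting at x = a and ending at x = b has length b − a. Allowing for several such stretches, the completely inhibited length is

L = Σ(b − a).

The same sum over stretches that are thinner than the control gives the partially inhibited length, P.

Now let G be the usual reading, the distance from the producer to the first growth. G describes all the inhibition if the only affected stretch is empty and starts at zero. Diffusion alone does not guarantee this, because an indicator occasionally grows near a producer while being suppressed farther away. In that event G can be zero although L is large, and the full sums are needed.

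On these plates, however, the empty stretch adjoins the producer and everything beyond it matches the control. There is thus one term, with a = 0 and b = G, and no thinned stretch. Substitution gives

L = G − 0 = G, and P = 0.

The usual reading loses nothing, so the class should use it. Lay the ruler along each streak with zero at the Pseudomonas edge, and record the millimeters to the start of Micrococcus growth. Average any streaks sharing a plate. For each medium, add the plate values and divide by the number of plates, then report that mean with its range.

These means compare the reach of inhibition. They do not measure a compound's potency, because the medium can alter production, diffusion and indicator susceptibility.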